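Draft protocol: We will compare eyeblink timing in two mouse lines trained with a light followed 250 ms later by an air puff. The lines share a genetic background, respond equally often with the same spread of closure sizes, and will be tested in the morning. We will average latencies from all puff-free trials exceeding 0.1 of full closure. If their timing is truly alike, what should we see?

Comments: A low cutoff admits stray events, and a group with a larger share of them can seem different in whatever is being averaged. In eyeblink work, small random lid movements make up more of a poor learner's detections, so weak learning can pass for faulty onset and peak timing.

That requires unequal responding, however, and these lines match in both frequency and size. Stray movements should pull on both means about equally. Expect agreement within sampling error, and proceed as drafted:

1. Take puff-free trials with a stable baseline and closure above 0.1.
2. Find onset and peak, searching beyond the expected puff time.
3. Average within each mouse, and compare the lines with confidence intervals.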